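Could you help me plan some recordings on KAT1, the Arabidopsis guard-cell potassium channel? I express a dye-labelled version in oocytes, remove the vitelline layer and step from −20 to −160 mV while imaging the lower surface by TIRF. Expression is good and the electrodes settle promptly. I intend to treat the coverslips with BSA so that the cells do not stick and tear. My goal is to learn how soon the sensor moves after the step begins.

Replace the BSA with 750 kDa polyethylenimine. Membrane lying almost on glass charges sluggishly through the narrow cleft, making sensor movement look late, and preventing sticking barely widens that cleft. This polymer, polycation though it is, props the membrane on a conducting, saline-rich layer shallow enough for TIRF.

Soak clean coverslips in 8.6 mg/mL, made up in recording saline, for half an hour. Flush thoroughly and mount the cells wet.

Other coatings remain untested against it and its thickness is unknown, so use di-8-ANEPPS to confirm that the lower surface charges severalfold faster than KAT1 responds.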